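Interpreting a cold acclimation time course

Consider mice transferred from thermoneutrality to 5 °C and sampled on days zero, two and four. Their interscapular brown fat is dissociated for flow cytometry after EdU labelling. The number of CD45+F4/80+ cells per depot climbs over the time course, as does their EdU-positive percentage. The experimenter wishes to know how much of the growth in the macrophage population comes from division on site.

The gate relies on F4/80, which in cold brown fat also marks an expanding population of monocyte-derived dendritic cells. Proliferation transcripts in this tissue's immune cells fall chiefly in dendritic cells, so the two curves may describe different populations. Identity must therefore be established before origin.

After excluding eosinophils and monocytes, separate CD64+MerTK+ macrophages from the remaining CD11c+MHCII+ dendritic cells, and subdivide the latter with CD11b and CD209a. Count each subset per depot on each day. If w is its share of the gate and p its labelled fraction, the gate reads P = Σ(w × p), of which that subset provides the proportion w × p / P.

Use a two-hour pulse around days three to four, and back-gate labelled cells onto the identity markers. Only an increase that persists without dendritic cells supports macrophage proliferation. Unsplit data should be reported as "F4/80+ myeloid cells", with dendritic cells named as probable contributors.

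This check also tests the attribution itself, which depends on transcripts from one depot and time point and leaves room for some macrophage division.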